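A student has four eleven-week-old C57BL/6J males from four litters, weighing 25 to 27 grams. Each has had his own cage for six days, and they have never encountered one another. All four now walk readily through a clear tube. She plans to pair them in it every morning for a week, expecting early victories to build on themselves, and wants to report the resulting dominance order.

The telling detail is that these mice would have no contact outside the tube.

**Question 1. Why might her week end without a usable order?**

Quick settling is an expectation borrowed from cagemates, who already have relationships. Among strangers, pairwise winners often keep reversing, probably because short contests offer too little territorial interaction. Longer testing might eventually work, but a week's tally risks ranking noise.

**Question 2. What should she do instead?**

Her mice already meet the entry conditions: different litters, ages within two weeks, weights within about two grams, and five to seven days alone. Keeping them singly housed, she should add the crucial step, a resident-intruder round robin. Every pair meets once in each member's cage for 30 to 60 minutes under dim red light. This takes n(n−1) encounters, here twelve across about six days.

She should time fleeing, avoidance, curling up and upright fending, then calculate A/(A+B) from the two opponents' defensive durations. A mouse defending for 90 seconds against his opponent's 30 would score 0.75 and probably rank lower. This proportion predicts better than raw time, and neither attacks nor these small weight differences should guide her.

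At least seven daily tube tournaments follow, each containing two round robins in opposite orders.

**Question 3. How can she tell that the hierarchy is real?**

Even random wins yield a ranking. She should plot Elo ratings, which move most after upsets, and score stability between successive round robins from zero (all ranks change) to one (none change). She should also count each pair's consecutive repeated outcomes, capping at four and resetting to zero after reversals. Both scores should beat coin-flip simulations, and ranks must hold for four round robins before any manipulation. The top male should be steadiest, but the bottom one may wander.

Support comes from one laboratory, with mixed results from others, so these checks matter. To credit the encounters rather than practice, she also needs a time-matched tube-only group.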